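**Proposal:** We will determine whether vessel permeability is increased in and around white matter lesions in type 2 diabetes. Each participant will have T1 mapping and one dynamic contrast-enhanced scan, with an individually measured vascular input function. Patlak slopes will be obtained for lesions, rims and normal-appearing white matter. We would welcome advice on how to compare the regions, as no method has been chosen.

**Review:** Differences in kidney clearance are the obvious concern in diabetes, but measuring each person's input function accounts for them.

My concern is that your outcome is a product of two factors and your aim names only one. When the second factor varies between samples, it can imitate or cancel a change in the first.

The unnamed factor here is vessel surface. Rims with more of it would seem too permeable, and lesions with less would seem too healthy. The Patlak intercept, plasma volume (vp), is an imperfect guide, since lesions can have fewer, wider vessels containing more plasma per unit surface.

Please state that the slope, PS, combines permeability with surface, and commit to two analyses. Remove cerebrospinal fluid from the lesion masks, then extract PS and vp from each region's averaged curve. Examine lesion and rim vp without assuming a direction, as the literature is mixed. Fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, repeat without vp, and report vp, its effect and both sets of contrasts with confidence intervals. Specify now that a difference lost on adjustment will leave increased permeability an open possibility.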